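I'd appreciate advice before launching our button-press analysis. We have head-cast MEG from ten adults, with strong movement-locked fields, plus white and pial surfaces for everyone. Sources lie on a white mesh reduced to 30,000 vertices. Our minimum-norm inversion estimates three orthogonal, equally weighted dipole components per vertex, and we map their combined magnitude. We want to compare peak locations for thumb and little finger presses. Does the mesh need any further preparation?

Fields like yours arise mainly from currents in aligned pyramidal cell dendrites, which run along cortical columns. Those columns need not meet the white surface at right angles, and that matters when clean data are inverted with each dipole locked to a surface normal. In that case, finer or averaged normals offer little, since they move directions about 10° and MEG resolves roughly 15°. The useful change is to aim each dipole at its matching pial vertex, a turn of about 25°.

Your inversion estimates three equally weighted components at every location, so no anatomical direction is imposed. Rotating those three axes would describe the same possible currents and leave their combined magnitude unchanged. The mesh normals therefore cannot bias your maps.

Go ahead with the mesh you have. Check co-registration, compute the three lead field columns per vertex, and apply a common inverse operator to both kinds of press. Calculate the magnitude as √(jx² + jy² + jz²), where the j terms are the estimated components, and compare peaks within each participant over the same time window.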